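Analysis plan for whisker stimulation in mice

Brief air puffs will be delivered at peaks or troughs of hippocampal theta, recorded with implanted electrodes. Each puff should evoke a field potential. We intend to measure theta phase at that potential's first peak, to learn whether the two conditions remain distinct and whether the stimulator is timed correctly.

Ordinary zero-phase filtering lets later samples influence each phase. For loud sounds at opposite human alpha phases, it shows correctly targeted conditions nearly merging within about 60 ms, while causal estimates stay apart. My own view is that the evoked response smears backward, and mouse theta may or may not behave similarly.

We will therefore compare condition separation at onset and at the evoked peak, using both zero-phase filtering and a causal estimate from raw windows ending at each time. Peak phases will be reported as estimates under each method's name, and only onset errors will prompt retiming.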